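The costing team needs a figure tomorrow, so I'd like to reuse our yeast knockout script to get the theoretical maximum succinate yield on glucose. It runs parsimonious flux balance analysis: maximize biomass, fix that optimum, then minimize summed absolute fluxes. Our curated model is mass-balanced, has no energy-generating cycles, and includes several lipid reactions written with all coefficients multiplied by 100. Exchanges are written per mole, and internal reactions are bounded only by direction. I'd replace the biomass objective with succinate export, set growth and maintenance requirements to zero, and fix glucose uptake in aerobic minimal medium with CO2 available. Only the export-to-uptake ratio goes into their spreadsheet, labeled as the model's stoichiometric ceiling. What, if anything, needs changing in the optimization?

The lipid reactions are the feature most likely to behave unexpectedly. Multiplying all of a reaction's coefficients by 100 lets it perform the same conversion with one hundredth of the numerical flux, so it looks artificially cheap when absolute fluxes are summed. That can change which routes the parsimonious step prefers. However, that step runs only after succinate export has been maximized and fixed, and glucose uptake is fixed too, so it cannot move either number in your ratio.

Scaling could affect the first step if those reactions had finite capacity limits, but yours are bounded only by direction, so exactly the same net conversions remain feasible. The exchanges are both written per mole, which makes export divided by uptake a true molar yield.

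The remaining question is whether the model can get something for nothing. Mass balance and the absence of energy-generating cycles exclude free matter and free ATP. Available CO2 can raise the yield through carboxylation, but glucose must still supply the electrons. With 24 available electrons per glucose and 14 per succinate, the yield cannot exceed about 1.71 mol/mol, or 1.12 g of succinic acid per gram of glucose, and your network may give less. Allowing oxygen does not force wasteful respiration, because the optimizer will use only what is compatible with maximum export. Zero growth and maintenance would be optimistic for a real fermentation, but they are appropriate for the stoichiometric ceiling you are reporting.

Nothing in the optimization needs changing beyond the edits you describe. Run it and send the ratio with the label you proposed.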